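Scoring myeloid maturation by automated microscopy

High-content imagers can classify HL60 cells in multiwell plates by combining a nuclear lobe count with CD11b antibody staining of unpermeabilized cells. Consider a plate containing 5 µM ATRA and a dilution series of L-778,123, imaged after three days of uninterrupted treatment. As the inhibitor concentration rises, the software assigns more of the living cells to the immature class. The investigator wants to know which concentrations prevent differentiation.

The classifier cannot answer this, because L-778,123 suppresses both of its inputs in cells that are still differentiating. Lyse parallel wells on Day 3 and assay ITGAM, ITGB2 and JAML transcripts, normalizing to a reference shown to be stable. Induction resembling ATRA alone, well beyond untreated and inhibitor-only wells, means that the program continues at that dose. Only failed induction in viable cells supports a block. For confirmation, remove both agents from replicate wells after 24 hours and test surface markers and respiratory burst two days later. Drop lobe count from the classifier, since nuclei remain unlobulated after washout.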